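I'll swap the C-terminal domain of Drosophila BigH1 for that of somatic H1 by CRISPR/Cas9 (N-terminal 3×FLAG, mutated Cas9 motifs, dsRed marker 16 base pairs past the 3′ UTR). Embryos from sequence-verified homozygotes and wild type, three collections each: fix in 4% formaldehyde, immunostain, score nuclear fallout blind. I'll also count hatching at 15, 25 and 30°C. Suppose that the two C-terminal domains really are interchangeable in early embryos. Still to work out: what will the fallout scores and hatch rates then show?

My first thought is that the edited flies differ from wild type by more than the swapped domain. The 3×FLAG tag is acidic, which could matter on a DNA-binding protein, but it sits on BigH1's already long, acidic N-terminal tail, away from the globular domain. The Cas9 motif changes should be harmless if they preserve the protein sequence and regulatory elements. The dsRed cassette could affect transcript termination, but it leaves the promoter and 3′ UTR in place. These additions would have to reduce the maternal supply of working histone substantially to cause fallout, and I see no particular reason to expect that. An identically tagged and marked BigH1 line would become important if a defect appeared.

Next I wonder whether processing could imitate fallout. Bleach removes the chorion, heptane lets formaldehyde through the waxy layer, and methanol, if used for devitellinisation, shrinks embryos and can weaken some stains. None should move individual nuclei inward from the cortex in just one genotype. Formaldehyde reacts with lysines and could retain or mask the two histone tails differently, but that affects histone staining. Scoring with a DNA stain avoids this, and maternal protein rather than marker fluorescence is what matters at these stages.

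Temperature also does more than challenge chromatin. At 15°C, hatching takes roughly two to three times as long as at 25°C, and prolonged exposure to 30°C can reduce parental fertility. Both effects should be shared, and I can limit them by collecting at 25°C, shifting the eggs promptly and allowing enough time for hatching.

If the domains are interchangeable, I expect embryos from homozygous mothers to show the same low level of nuclear fallout as wild type, with similar hatch rates at each temperature. Hatching should be high at 25°C and may dip at 15 or 30°C, but both genotypes should dip together.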